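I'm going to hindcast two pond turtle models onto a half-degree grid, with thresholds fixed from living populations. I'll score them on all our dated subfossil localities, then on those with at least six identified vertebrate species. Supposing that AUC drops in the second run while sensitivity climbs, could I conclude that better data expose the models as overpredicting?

Your two runs differ in what has been left out, and if the omitted material is distinctive, its loss can pass for a finding. Crab physiologists meet this in a storage organ whose molting hormone sits in small, easily torn regions: an incomplete dissection looks like hormone release.

Your torn regions are the species-poor localities. If they lie mainly in predicted-unsuitable cells, dropping them removes true negatives and missed turtles together. The rich localities left, even those without turtles, then sit disproportionately in predicted-suitable cells. Specificity, the true skill statistic and AUC can decline, and sensitivity and precision rise, through geography alone. This is known from limited antelope evidence, so for turtles it is an alternative to exclude.

That result therefore wouldn't establish overprediction. Tabulate the fraction predicted suitable among poor and rich localities, keeping presences and absences apart. Higher fractions in both rich groups would account for the trade of specificity for sensitivity. Then step the minimum from one species to six, reporting counts and prevalence, and compare the two models within each step. What you can defend is a ranking that persists throughout.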